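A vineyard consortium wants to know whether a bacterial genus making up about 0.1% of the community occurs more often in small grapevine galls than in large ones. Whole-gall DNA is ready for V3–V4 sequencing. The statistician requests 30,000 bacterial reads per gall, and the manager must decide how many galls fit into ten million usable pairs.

Dividing output by depth overcounts capacity, because organelles amplify too. With bacterial, chloroplast and mitochondrial products B, C and M, the useful fraction is f = B/(B + C + M).

A reverse primer mismatching chloroplast at its 3′ base drives C towards zero. Proofreading usually removes that base, restoring C, so link the last two bases by phosphorothioate or use non-proofreading Taq.

Findings differ between labs, so verify suppression in a pilot. Only then assume f is roughly 0.3–0.9, with M dominating the remainder. With a 1.5-fold pooling margin, capacity is provisionally 10,000,000 × 0.3/(30,000 × 1.5), or about 66 galls.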